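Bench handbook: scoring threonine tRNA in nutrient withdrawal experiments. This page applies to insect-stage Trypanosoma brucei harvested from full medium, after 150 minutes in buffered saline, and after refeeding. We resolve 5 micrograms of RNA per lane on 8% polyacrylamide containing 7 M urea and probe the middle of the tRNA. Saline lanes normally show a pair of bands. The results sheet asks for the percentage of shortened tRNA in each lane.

1. Provisionally mark the upper band as trimmed. Under these conditions, tRNA missing its CCA tail runs more slowly despite being three nucleotides shorter.
2. Treat a deacylated aliquot with CCA-adding enzyme, CTP and ATP, and run it beside a no-enzyme control. Repair should move the upper band down, identifying it by its 3′ end.
3. Check that refeeding and tailless sequencing reads agree, because position alone proves nothing.
4. Only then record 100 × trimmed / (trimmed + intact). Swapped labels would give the intact percentage instead.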